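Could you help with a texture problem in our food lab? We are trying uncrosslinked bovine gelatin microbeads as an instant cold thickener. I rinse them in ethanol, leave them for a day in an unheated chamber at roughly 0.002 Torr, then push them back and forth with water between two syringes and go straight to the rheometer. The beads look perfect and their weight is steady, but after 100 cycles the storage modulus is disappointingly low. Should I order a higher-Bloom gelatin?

Test your drying step before changing gelatin. Shear joins beads only once their surfaces are hydrated, and high vacuum can delay water uptake even in an unheated chamber. Neither appearance nor steady weight would reveal that. The evidence comes from one porcine type A gelatin, so you should confirm it for bovine material.

Prepare six samples, each with 400 mg of powder and 1.6 mL of water. Mix three straight away, and let the others stand in their water for an hour first. Give each 100 cycles at one per second and 25 °C, then measure at once at 1 Hz and 0.5% strain. Use one bead lot and expel the air every time, because trapped air can greatly raise the modulus.

If standing restores stiffness, hydration is your limit, and this lot should always get that hour. For an instant product, dry future lots in a thin, ventilated layer for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity. Seal them at stable weight without using the pump, and look for a 20 µL droplet to sink in within about a second.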